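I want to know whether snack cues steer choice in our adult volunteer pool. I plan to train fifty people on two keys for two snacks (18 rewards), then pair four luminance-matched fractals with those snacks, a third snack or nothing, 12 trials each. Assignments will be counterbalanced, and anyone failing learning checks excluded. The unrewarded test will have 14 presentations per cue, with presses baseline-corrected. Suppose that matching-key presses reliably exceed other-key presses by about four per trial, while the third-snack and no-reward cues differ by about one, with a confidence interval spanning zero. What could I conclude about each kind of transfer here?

I start from where this transfer design comes from: hungry rats, long auditory cues and food that matters to them. Specific transfer relies on distinguishable outcomes and learned cue-outcome and action-outcome links. General transfer also relies on the cue being motivating enough to energise responding. Adults who pass the learning checks have the first set of properties, while the second is less assured with small snacks.

Could using pictures distort things? Modality matters in rats, partly because lights attract orienting and approach that compete with lever pressing. Seated people can watch a screen and press at once, though. To create the specific effect, the pictures would have to favour whichever key shared their snack for some reason other than learning, which counterbalancing makes very unlikely. Modality might scale the effects, but it is common to all four cues and should not change their interpretation.

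I give more weight to sensitivity for general transfer. If volunteers are only mildly interested in the third snack, or already press near their maximum, its cue may add little. An estimate of one press with an interval spanning zero has an upper limit above roughly two, assuming symmetry. That leaves room for an effect half the size of the specific one.

I would conclude that there is outcome-specific transfer: among volunteers who learned the task, snack cues steer choice towards the matching key by about four presses per trial. General transfer was not demonstrated, but neither was its absence. I would report that estimate and interval as inconclusive, and would not claim a dissociation merely because only one contrast was significant.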